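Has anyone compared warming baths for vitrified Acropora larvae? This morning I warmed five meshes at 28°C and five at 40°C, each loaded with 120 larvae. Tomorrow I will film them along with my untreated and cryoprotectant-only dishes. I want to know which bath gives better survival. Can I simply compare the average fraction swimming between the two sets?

The swimmers in a warmed dish can arise in two ways. Some are larvae that stayed whole, while others appear to be pieces of cracked larvae that have a normal shape and swim well. A bath that causes more cracking could therefore earn the higher score, however carefully you loaded 120.

At 24 hours, tally only bodies that resemble controls in shape and make directional progress. Next, photograph roughly 100 from each bath and each control, selected without regard to size, with a micrometer and a flat meniscus. Take b as half the length and c as half the width, and estimate volume as (4/3)πb²c.

Plot the volumes, and give each mesh's swimming fraction beside its median volume relative to untreated larvae. A marked drop beyond any seen with cryoprotectant alone points to fragments. That fraction then sets only an upper limit on survival and cannot identify the better bath by itself. Little is known about how warming temperature affects this, so check whether your replicate meshes agree.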